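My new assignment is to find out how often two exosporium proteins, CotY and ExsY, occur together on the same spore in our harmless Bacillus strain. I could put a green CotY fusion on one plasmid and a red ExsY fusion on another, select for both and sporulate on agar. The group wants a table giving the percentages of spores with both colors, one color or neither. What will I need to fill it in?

Every entry in that table is a proportion, so I need labeling that is consistent. Two plasmids give a mixture of doubly labeled, singly labeled and dark spores, which I could easily mistake for natural variation. Confirming resistance would not protect me, because plasmid-borne exosporium fusions often leave many spores dark even when nearly all retain the marker.

I will put the fusions into the chromosome in single copy at the amylase locus, each with its own promoter and ribosome binding site. A tandem insert with a terminator between the genes is a workable way to get both labels onto spores. It is not established as better than two plasmids, since the choice of fluorophore for each protein could also contribute to the difference. Single copies will be dimmer, so I need untagged spores to set the background in both channels.

For each independent preparation, I will pick a few hundred spores in brightfield and then score both colors. Each category gets its fraction p of n spores and standard error sqrt(p(1 − p)/n). Those counts will fill the table.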